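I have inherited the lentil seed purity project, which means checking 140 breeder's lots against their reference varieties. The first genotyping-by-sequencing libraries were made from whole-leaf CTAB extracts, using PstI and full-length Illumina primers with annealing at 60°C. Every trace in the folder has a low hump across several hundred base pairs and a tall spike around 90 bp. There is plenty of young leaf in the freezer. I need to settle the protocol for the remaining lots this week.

I should find out which template makes that spike and, if it is mitochondrial, extract from nuclei and anneal at 72°C. Simply calling it dimer would skip a real possibility. Whole-leaf extracts carry many copies of the organelle genomes, and long primers may bind these imperfectly. The resulting product needs no ligated adapters, so it can be shorter than any true library molecule. In common bean, mitochondria are the probable source of such a spike. That evidence covers one species and one design, with no product sequence, so lentil needs its own check.

First, I will take six inputs through the existing protocol: total DNA, purified nuclear, chloroplast and mitochondrial DNA, lambda DNA and water. If water or lambda gives the spike, I will troubleshoot reagents. If only total and mitochondrial DNA give it, I will proceed as below. Chloroplasts get their own tube because abundance proves nothing.

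Second, I will grind frozen young leaf and resuspend it in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Triton opens the organelles, so their DNA stays in the liquid when I spin at 200 g for 10 minutes. I will pour that off and extract the pelleted nuclei.

Third, having confirmed that my primers are long enough to bind at 72°C, I will denature for 2 minutes at 95°C, cycle about 24 times between 20 seconds at 95°C and 20 seconds at 72°C, and finish with 5 minutes at 72°C. The heat should loosen imperfect matches. I want enough cycles for a usable yield without a drift toward small fragments.

Fourth, I will look at the unselected libraries, hoping for a smaller spike and an intact hump. Anything at 125 to 130 bp would suggest actual adapter dimer.

Only then will I pool and cut 200 to 500 bp from a gel. Cutting alone cannot undo competition during PCR.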